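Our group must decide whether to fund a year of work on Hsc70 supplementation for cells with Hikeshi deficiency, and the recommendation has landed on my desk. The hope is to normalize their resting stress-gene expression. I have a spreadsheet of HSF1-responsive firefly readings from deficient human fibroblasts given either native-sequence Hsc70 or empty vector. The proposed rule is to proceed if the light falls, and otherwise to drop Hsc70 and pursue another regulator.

This rule could make us abandon the right protein. Native Hsc70 has poor access to the nucleus in these cells, however much we express, and that is where HSF1 needs restraining. Meanwhile it has full access to firefly luciferase, a cytoplasmic client. I'd anticipate higher readings, possibly from longer-lived enzyme, and we would misread them as the treatment worsening the defect.

I'll make the funding conditional on one further experiment. We need a dose series of Hsc70 bearing a classical nuclear localization signal, which bypasses Hikeshi, against native and export-tagged forms, with localization confirmed by staining. Restored Hikeshi sets the benchmark for correction. Each reporter value gets divided by constitutive firefly output from identically dosed wells, and we measure DNAJB1 and HSPH1 RNA alongside.

If the nuclear form brings down light and RNA, I'll recommend a project on nuclear delivery. If native Hsc70 raises RNA as well as light, I'll take real activation seriously. Neither the increase nor its mechanism is established in fibroblasts, so the budget should wait for those transcripts.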